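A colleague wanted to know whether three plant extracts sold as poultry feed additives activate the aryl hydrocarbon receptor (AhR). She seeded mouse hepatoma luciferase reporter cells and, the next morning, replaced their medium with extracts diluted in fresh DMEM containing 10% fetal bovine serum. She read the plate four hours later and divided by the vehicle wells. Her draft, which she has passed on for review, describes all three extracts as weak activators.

The word "weak" is not yet justified, because her vehicle wells may already have been strongly induced. Fresh DMEM can raise an AhR reporter a few hundredfold above phosphate-buffered saline (PBS), even after dark storage. Fetal bovine serum removes anywhere from a third to nearly all of that signal, unpredictably, so her denominator may be both large and unstable.

She should repeat the exposure without medium. After a gentle PBS rinse, triplicate wells should receive extract, vehicle or a known agonist in warm calcium- and magnesium-free PBS, with solvents matched, with and without the antagonist CH-223191 at 10 µM. After four hours at 37°C, she should check attachment and viability, lyse, and divide each signal by the PBS vehicle mean.

Before ordering the extracts by activity, she should also test them in pure adult human serum, since changing the fluid can reverse a ranking.

The evidence for this background is limited, and her mouse line may differ. Comparing vehicle in all three fluids on several days, with and without antagonist, will show its size.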